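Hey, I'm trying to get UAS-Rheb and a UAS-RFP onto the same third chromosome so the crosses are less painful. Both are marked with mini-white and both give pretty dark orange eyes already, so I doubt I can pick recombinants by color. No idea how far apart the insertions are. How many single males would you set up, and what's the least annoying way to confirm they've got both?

I'd set up 50 single males and confirm them by crossing to GAL4. If the insertions are 10 cM apart, about 5% will carry both, giving you roughly a 90% chance of at least one. First check that they aren't in the same attP site, since then you'd need a different RFP line.

1. Cross the two stocks and collect Rheb/RFP virgin females, because males don't recombine.
2. Cross these to w; TM3/TM6B males and collect balanced sons. Discard white-eyed ones and favor the darkest, comparing at the same age, as two copies often still look redder. White-eyed sons are the reciprocal recombinants, so their frequency estimates that of your doubles. Scale up if they're rare.
3. Mate each male to three balancer virgins for three days, then move him to GMR-GAL4 virgins.
4. Look for fluorescent, enlarged eyes in the progeny, alongside each parental line crossed to GMR-GAL4.
5. Establish two or three independent stocks from the matching balancer vials, keeping TM6B so you can score Tubby larvae.

If the Rheb phenotype is too subtle, PCR the RFP-positive lines with one vector primer and one in Rheb, so the endogenous gene won't amplify. For an EP insertion, use a flanking genomic primer. If you get no recombinants, switching to an RFP at another site is easier than screening hundreds.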